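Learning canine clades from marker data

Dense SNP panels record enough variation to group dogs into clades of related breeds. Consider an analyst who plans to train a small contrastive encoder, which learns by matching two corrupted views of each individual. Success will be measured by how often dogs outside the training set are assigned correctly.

Create the views primarily by flipping one allele at randomly selected markers. Homozygotes become heterozygotes, and heterozygotes become either homozygote with equal likelihood. Each view's rate is drawn uniformly from near zero to 0.99, an unnatural range that the encoder tolerates. Masking is only a supplement. Although it falsifies nothing, on its own it gives approximately four times the error, even when intensified.

Other populations and encoders may differ. Evaluate masking, flipping and both on held-out individuals, and retain flipping as the mainstay when its advantage exceeds variation across seeds.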